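"No settling and no biofilm" is readily taken to mean that a bacterial protein does nothing for cohesion. But settling needs cells to find each other in suspension, and biofilm staining needs them to grip a surface. Pack them together by centrifugation, and the protein may plainly slow their separation.

An enzyme domain can be dismissed just as unfairly when it fails to move an isotope label into ATP. That test needs the reverse reaction, which the domain probably performs poorly. Capturing its forward product can show that it works. These assays all attach an extra condition to a positive result.

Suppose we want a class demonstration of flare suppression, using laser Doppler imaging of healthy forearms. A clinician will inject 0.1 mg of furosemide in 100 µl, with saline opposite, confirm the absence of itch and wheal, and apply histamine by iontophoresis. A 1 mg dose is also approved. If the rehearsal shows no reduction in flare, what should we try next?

The bedside check also carries extra conditions, since itch must be felt and a wheal requires escaping fluid. Vasodilation can go unseen by it, as cohesion and catalysis do above, although its mechanism here is unsettled. We might blame too little drug and escalate, when the drug is itself adding flare.

With no itch or wheal, saline can produce about 3 cm², to which 0.1 mg adds about 1.5 cm² and 1 mg adds 3–4 cm². Other groups' results are mixed, so confirm this locally. Unlike the cases above, it takes no new assay, only further use of the imager.

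1. Inject each dose against paired saline, omitting histamine.
2. Scan 25 cm² before injection and every minute for ten minutes.
3. See whether the excess over saline rises with dose.
4. Set that excess beside the histamine result before judging suppression, and don't escalate if the drug merely adds flare.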